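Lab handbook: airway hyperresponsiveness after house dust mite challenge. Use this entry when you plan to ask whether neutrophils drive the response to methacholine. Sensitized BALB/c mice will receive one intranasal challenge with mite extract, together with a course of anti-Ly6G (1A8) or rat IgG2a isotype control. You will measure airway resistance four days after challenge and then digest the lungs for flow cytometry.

1. Count eosinophils in both groups without using Ly6G. Gate CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and use beads for absolute numbers. Treatment with 1A8 can reduce eosinophils in lungs that are rich in them, so a neutrophil check alone could leave you crediting the wrong cell. This has not been settled for mite allergy, which is why we count. A Ly6G-negative gate would remove any eosinophils bearing that marker.

2. Identify neutrophils without Ly6G as well, because the injected antibody can hide its epitope. Use CD11b, intermediate Ly6C and scatter among Siglec-F-negative cells. Check both populations on cytospins.

3. Assess eosinophil Ly6G in the isotype group, where no 1A8 has been injected. Include a fluorescence-minus-one tube to distinguish dim staining from background.

4. Let the counts decide the next step. Unchanged eosinophil numbers allow the ordinary neutrophil interpretation, while reduced numbers call for step 5. Without counts, ascribe the result only to anti-Ly6G treatment.

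5. Test eosinophil loss separately. Inject anti-CCR3 (clone 6S2-19-4) intraperitoneally at 100 µg in 200 µL PBS on the day before challenge and two days after it. Run a rat IgG2b control group, since this antibody has a different isotype.

6. Work out 100 × (1 − treated count / isotype count) for each antibody and cell type. Anti-CCR3 must spare neutrophils and give at least the percent eosinophil loss seen with 1A8, because a weaker depletion could miss an eosinophil effect.

7. Compare the resistance curves. Improvement with 1A8 but not with adequate anti-CCR3 treatment supports a neutrophil contribution. Improvement with both leaves that question open, since both groups lost eosinophils.

8. If both improve, start by trying 1A8 versus isotype in eosinophil-deficient mice. Take continued improvement as support for a separate neutrophil role. Failing that, report that anti-Ly6G reduced hyperresponsiveness while lowering both cell types.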